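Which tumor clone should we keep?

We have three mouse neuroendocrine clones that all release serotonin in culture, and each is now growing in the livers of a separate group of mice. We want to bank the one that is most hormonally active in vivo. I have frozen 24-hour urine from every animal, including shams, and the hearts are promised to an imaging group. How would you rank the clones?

Assay that urine for unconjugated serotonin and creatinine, calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] per mouse, and see how far each clone's mean exceeds the sham mean. The tempting choice is 5-HIAA, because it works in patients. In mice, however, it can look almost normal while tumors secrete enough to thicken the right heart valves, so you could discard a good clone. Not every lab sees this pattern, and your lines may differ. Check both compounds in a few samples before committing to a ranking.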